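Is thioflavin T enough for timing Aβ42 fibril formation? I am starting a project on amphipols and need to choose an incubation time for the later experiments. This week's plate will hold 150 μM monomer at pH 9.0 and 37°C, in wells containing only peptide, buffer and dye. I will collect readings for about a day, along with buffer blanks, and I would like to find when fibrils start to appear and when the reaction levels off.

It is enough for this plate. The readout becomes doubtful when amphipol is in the sample. In particular, Aβ42 monomer with an eightfold mass excess of non-ionic amphipol at pH 9.0 can be nearly dark despite containing many fibrils, and a low signal then calls for imaging. Your wells contain no polymer. For additive-free Aβ42, the rise in thioflavin T fluorescence agrees with electron microscopy, so you can interpret it normally.

Set up replicate wells from the same fresh monomer stock, seal the plate against evaporation, and start reading promptly. Excite near 440 nm and collect emission near 480 nm, with the gain set low enough to avoid saturation. Subtract the buffer-and-dye blank at each time point and plot every replicate. Note when the signal leaves the baseline, when it reaches half its final height, and when it plateaus. Extend the run if it is still climbing.

You need neither grids nor a pelleting assay to answer this question. Run the plate as planned and choose your incubation time from the plateau.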